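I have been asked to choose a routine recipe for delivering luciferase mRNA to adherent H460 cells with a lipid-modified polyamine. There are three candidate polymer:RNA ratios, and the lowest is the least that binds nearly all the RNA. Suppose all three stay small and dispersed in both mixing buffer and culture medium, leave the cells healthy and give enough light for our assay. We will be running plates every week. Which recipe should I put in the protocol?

My instinct is to use the least polymer. When does that go wrong? With C14-PEI on adherent lung cancer cells, a low ratio can pass binding and charge tests while forming micron-sized aggregates, and it is then brighter and more toxic than a mixture with double the polymer. Here, though, even the lowest ratio stays small in buffer and in medium. Extra polymer would have no aggregates to remove. The cells tolerate this recipe and the signal is sufficient, so I will write the lowest ratio into the protocol.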